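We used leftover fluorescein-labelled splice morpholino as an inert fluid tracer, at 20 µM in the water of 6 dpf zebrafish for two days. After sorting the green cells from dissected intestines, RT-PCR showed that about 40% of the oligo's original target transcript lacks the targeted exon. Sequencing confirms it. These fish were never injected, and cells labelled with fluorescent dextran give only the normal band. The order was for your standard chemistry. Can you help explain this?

The morpholino almost certainly entered gut cells and worked. Larvae swallow their medium, and specialized mid-intestinal enterocytes take it up by pinocytosis, so two days at 20 µM can deliver enough to alter splicing, even with standard chemistry. Skipping of the exact targeted exon, absent with dextran, is strong evidence. Sorting green cells enriches for uptake, so 40% probably overstates the effect across the intestine.

I'd check these in order:

1. Confirm that it happens in the living fish. Extract RNA directly from rinsed, undissociated mid-intestines, since dissociation could admit oligo to damaged cells. Skipping there rules out a sorting artefact, though expect a fainter band.
2. Check the dose response. Compare fresh labelled and unlabelled oligo at 5, 10 and 20 µM with a labelled control morpholino, in three clutches. Both should work, since uptake doesn't need the label.
3. If fresh oligo fails, confirm what was in the old tube. I can't see your order, so ask the supplier for the lot's synthesis record and mass spectrum to exclude a delivery conjugate.

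For tracing, switch to fluorescent dextran, and treat the earlier experiments as partial knockdowns in that segment. Soaking is also a useful way to lower genes there without injection, but few targets have been tested, so measure each new one. Don't assume it reaches the anterior intestine or other organs, or works at other ages, without testing them separately.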